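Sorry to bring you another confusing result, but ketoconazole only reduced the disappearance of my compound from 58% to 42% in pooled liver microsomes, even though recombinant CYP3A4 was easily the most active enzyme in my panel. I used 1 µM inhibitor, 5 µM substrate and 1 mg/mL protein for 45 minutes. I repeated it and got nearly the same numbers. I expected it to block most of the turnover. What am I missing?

My best bet is that your conditions are weakening the ketoconazole block. It binds substantially to microsomes, so at 1 mg/mL the free concentration is well below 1 µM, and 5 µM substrate may compete with it if your Km is low. If the compound is stable in these microsomes without NADPH, the inhibition is also a little better than it looks. Assuming first-order loss, the rate constants would be 0.019 and 0.012 per minute, which is about 37% inhibition.

The next possibility, and a close one, is that other enzymes really do much of the work. Recombinant CYP3A4 can be disproportionately active, especially with added cytochrome b5, so scale your panel with relative activity factors or ISEFs before ranking it. Your panel may also omit contributors such as FMO.

Finally, much of the remaining 42% could be hydrolysis, instability or adsorption, none of which ketoconazole would stop. Check this with a no-NADPH control in the liver pool itself. One borrowed from your recombinant panel won't do, because background loss of a hydrophobic compound can differ widely between preparations, even in glass at matched protein.

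One experiment should separate these. Use 0.5 to 1 µM substrate and about 0.25 mg/mL protein, with 0, 0.1, 0.3, 1 and 3 µM ketoconazole, and take five or six time points over 45 minutes. Match the solvent throughout, ideally below 0.5% acetonitrile or 0.1% DMSO. Include no-NADPH tubes of the same pool at each time point, and calculate inhibition from the NADPH-dependent loss only. Run midazolam alongside at about 2 µM for 5 minutes. Measure your main metabolite too if you can, because its formation is much easier to quantify than a small loss of parent, and make it your main readout if background loss rivals turnover. If you can only follow parent and turnover is too slow, use 0.5 mg/mL.

If 1 µM now blocks most of the turnover, it was the conditions or uncorrected background loss, and the no-NADPH tubes will help you tell which. If midazolam isn't inhibited by roughly 90%, remake the ketoconazole stock. If midazolam is blocked but your compound's NADPH-dependent loss plateaus at partial inhibition, the remainder is probably another route, so try selective inhibitors of your next most active enzymes, alone and with ketoconazole.

Don't push ketoconazole to 10 µM, where it loses selectivity. If the result stays ambiguous, confirm it with azamulin or CYP3cide, preincubated with NADPH.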